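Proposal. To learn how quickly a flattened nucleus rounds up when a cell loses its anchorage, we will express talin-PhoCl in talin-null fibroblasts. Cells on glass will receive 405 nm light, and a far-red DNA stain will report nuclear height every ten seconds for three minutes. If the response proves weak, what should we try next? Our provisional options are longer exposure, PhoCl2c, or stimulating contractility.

Review. All three fallbacks retain one premise, which is that this kind of joint will open quickly given enough light and pull. When a tool's action hasn't been established in its working context, driving it harder may add side effects without delivering the intended change. Several failures then feel like independent confirmation. You could conclude that the nucleus keeps its shape without anchorage, when the cell had never lost its anchorage at all.

In talin, prolonged illumination at around 1,000 mW/cm² yields no collapse with PhoCl, and PhoCl2c does no better. The occasional retraction at that dose is probably injury, since it also occurs without a cleavable insert. As the reason for failure hasn't been identified, there is no basis for expecting extra tension to cure it.

Make the fallback a different switch, or better still, start with it. Reconnect talin across residue 447 using the noncovalent AsLOV2-Zdk2 pair, which tolerates talin-scale tension for minutes while dark. Use slow-rebinding V416L, because wild type collapses only some cells and fast-rebinding I427T is ineffective. Begin with repeated 458 nm pulses near 3 mW/cm² and four scan iterations, looking for collapse within tens of seconds. If that response is weak, shorten the gaps between pulses, staying below the exposure that disturbs a light-insensitive control.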